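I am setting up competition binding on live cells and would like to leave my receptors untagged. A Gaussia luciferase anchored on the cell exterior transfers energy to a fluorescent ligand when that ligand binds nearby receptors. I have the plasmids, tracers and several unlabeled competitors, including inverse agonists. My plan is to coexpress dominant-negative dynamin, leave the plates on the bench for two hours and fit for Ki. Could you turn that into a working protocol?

The choice to settle first is incubation temperature. Your signal reflects how many receptors are on the surface as well as how many hold tracer, and receptors can still arrive when endocytosis is blocked. At β2-adrenergic receptors, low concentrations of ICI118,551 raise the signal during a room-temperature incubation despite dominant-negative dynamin. Spending those 2 hours on ice restores normal displacement. Increased receptor delivery is plausible but unproven, and the effect is established only for that pair, so test yours as follows.

1. Transfect receptor, luciferase and dynamin plasmids at about 20:1:5. Weak receptor expression may leave nothing detectable.
2. Prepare two identical plates with tracer and competitor dilutions in HEPES-buffered saline. For β2 receptors, use 300 nM BODIPY FL-propranolol. Give each plate tracer-only, tracer-free and saturating-competitor controls.
3. **Hold one on ice and the other at room temperature for 2 hours.**
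4. Without washing, add 5 µM native coelenterazine and immediately measure emission at 530 nm divided by emission at 480 nm.
5. Subtract the tracer-free value and set tracer alone to 100%. Examine the lowest doses for a repeatable overshoot. Do not exclude it or force the top of a sigmoid through 100%.
6. If only the warm plate overshoots, adopt ice. If both do, look for optical interference using cells without transfected receptor.
7. Fit a one-site model once the curve falls monotonically, and verify that extending the incubation does not move the IC50. This matters especially in the cold, where binding is slower.
8. Use Ki = IC50/(1 + [tracer]/Kd), with Kd determined at the same temperature, and state that temperature.

You may find that the bench is fine. Angiotensin AT1 and AT2, α1A-adrenergic, EGF and transferrin receptors can all give ordinary curves at room temperature.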